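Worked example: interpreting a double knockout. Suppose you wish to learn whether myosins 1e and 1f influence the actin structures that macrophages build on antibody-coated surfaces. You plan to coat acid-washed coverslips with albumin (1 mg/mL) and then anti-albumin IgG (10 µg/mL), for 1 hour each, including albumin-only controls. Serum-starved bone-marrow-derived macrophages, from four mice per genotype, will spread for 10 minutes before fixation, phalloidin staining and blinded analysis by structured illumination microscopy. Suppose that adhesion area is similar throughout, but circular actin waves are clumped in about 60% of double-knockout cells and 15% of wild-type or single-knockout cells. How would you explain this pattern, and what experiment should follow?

The telling detail is that each single knockout looks like wild type, while losing both myosins raises clumping roughly fourfold. That is the pattern expected of redundancy, with either protein sufficient to organize the wave. Because adhesion area is similar, poor spreading is an unlikely explanation. Both myosins link membrane to actin, so a reasonable model is that they keep the wave evenly coupled to the membrane, and that actin piles up locally without them.

Could the flat surface, which cannot be engulfed, be responsible? Every genotype meets the same surface, so geometry alone cannot explain the difference. It would matter for a claim about particle uptake, but your question concerns actin on coated surfaces, which this assay measures directly. Myosins 1e and 1f therefore act redundantly to organize these waves.

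Next, re-express each myosin separately in double-knockout cells, alongside an empty-vector control, and score blindly with the mouse as the replicate. Either should bring clumping back toward 15%. Adding a motor-dead version will test whether motor activity is required.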